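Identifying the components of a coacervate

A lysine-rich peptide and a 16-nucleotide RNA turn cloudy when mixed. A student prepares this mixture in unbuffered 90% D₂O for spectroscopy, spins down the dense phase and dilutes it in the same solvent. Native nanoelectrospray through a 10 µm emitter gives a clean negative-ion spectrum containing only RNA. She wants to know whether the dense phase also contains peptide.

An empty peptide region cannot settle this question, because heavy water itself can suppress peptide anions while RNA remains visible. The probable cause is heavy sodium adduction, which divides one signal among many weak peaks. Desalting does not guarantee protection.

The essential control is an equally concentrated sample in H₂O. Prepare it alongside aliquots in 10, 25, 50 and 90% D₂O. Hold emitter size constant, acquire both polarities from each emitter without retuning, and replicate. Using each component's tallest peak, calculate for each polarity:

Loss factor = (signal-to-noise in H₂O) / (signal-to-noise in D₂O).

Suppression is indicated when the negative-mode factor far exceeds the positive-mode factor and sodium ladders lengthen. Their spacing is about 22/z, or 21/z where sodium replaces deuterium.

Emitters near 1 µm, ammonium acetate and in-source activation can restore part of the signal, although activation can dissociate complexes. Compile the inventory from both solvents and polarities, and obtain proportions by quantitative NMR, since peptide can hide RNA in H₂O. Evidence for mixtures is limited, so each new system needs its own control.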